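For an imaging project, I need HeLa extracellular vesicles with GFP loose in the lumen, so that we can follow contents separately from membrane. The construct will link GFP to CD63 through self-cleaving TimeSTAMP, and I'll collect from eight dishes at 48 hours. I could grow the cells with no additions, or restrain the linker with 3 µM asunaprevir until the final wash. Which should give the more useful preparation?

The second route buys secure loading by putting off release, and so stakes everything on release still being possible later. Reactions deferred past a change of surroundings don't always pick up where they stopped. When they fail, there can be plenty of product, all in the wrong form.

For me, that would be GFP still attached to CD63. It would glow perfectly well, so the microscope wouldn't warn me. I'd be following a second membrane label, and could conclude that contents and membrane never part company.

There's a concrete reason for suspicion. With Cre in HEK293-derived cells, vesicles made under this drug keep nearly all their fusion intact through washing and days of warming. The mechanism is unknown. Without drug they do carry free Cre, apparently because sorting sometimes outruns cutting. Neither fact is assured for GFP in HeLa cells.

I'll therefore grow the main batch without asunaprevir, and give one dish 3 µM for comparison. Then I'll run an anti-GFP blot on matched particle counts, and choose by free GFP per particle. Aliquots held for 24 hours at 37 °C will test whether my construct goes on cleaving, and protease with and without detergent will test whether the GFP is inside. Unless the warmed aliquots surprise me, I'll take the cleaved fraction as set at purification and image the drug-free vesicles without waiting.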